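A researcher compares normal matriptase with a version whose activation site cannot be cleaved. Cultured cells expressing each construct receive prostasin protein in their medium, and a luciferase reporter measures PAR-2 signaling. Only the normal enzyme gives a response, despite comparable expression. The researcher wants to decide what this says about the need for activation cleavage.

**1. Has cleavage been shown to be necessary?**

No. Soluble prostasin gives a false negative with zymogen-locked R614Q matriptase, which performs much like wildtype when the same cells make active, membrane-anchored prostasin. The normal enzyme validates the stimulus only for itself, and matching expression cannot expose the problem.

**2. How should the comparison be repeated?**

Omit the added protein. In 24-well format, cotransfect HEK293 cells with 100 ng each of full-length prostasin, matriptase, HAI-1 and PAR-2 plasmids, 50 ng serum response element firefly reporter and 20 ng Renilla. Replace medium at 18 and 48 hours, then remove serum overnight. Divide each firefly/Renilla ratio by that of matriptase-free cells given the same prostasin construct.

**3. What would establish that the zymogen works, and what would remain uncertain?**

The mutant should signal with active prostasin, while S238A prostasin, S805A matriptase and each protease alone stay near baseline. This would not identify which enzyme cuts PAR-2. Nor would it prove that anchorage explains the rescue, since the two formats also differ in dose and duration.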